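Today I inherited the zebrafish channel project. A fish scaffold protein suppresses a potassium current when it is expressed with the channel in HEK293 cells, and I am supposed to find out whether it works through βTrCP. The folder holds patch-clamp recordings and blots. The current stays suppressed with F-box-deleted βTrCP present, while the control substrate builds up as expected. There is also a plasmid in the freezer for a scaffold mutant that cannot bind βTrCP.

My first impulse is to cross βTrCP off, but what does that blot really tell me? It shows that the construct works on that substrate in that assay. A dependent target can go unrescued at every dose, so more patching under the same conditions won't help. The precedent is mostly a single adaptor, which means I need my own genetic answer.

I'll start by recalculating suppression as current density without scaffold divided by current density with it. Each treatment and line gets its own baseline, in case the construct depresses current by itself. A value of one means the scaffold does nothing. Then I'll try MLN4924 and dominant-negative Cullin1. If both relieve suppression, an SCF ligase is likely.

Most of my effort belongs in removing βTrCP1 and βTrCP2 together by CRISPR. Knockdown could leave enough to function. These cells may have three or more alleles, and antibodies may mislead me, so I'll sequence them all and subclone mixed products. Losing βTrCP2 may slow growth. If I get no clones, I'll cut within the WD40 repeats, accepting possible residual activity.

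Next I need two stable add-back lines, one per paralog, to rule out clonal and off-target effects. I can't assume they are equivalent, since HIV-1 Vpu mainly uses βTrCP2. If the ligase matters, my ratio should sink toward one and then recover, perhaps overshooting.

The freezer mutant goes beside wild type in every line. They should converge in the knockout and separate with add-back. If they never converge, I'll ask what else the mutant fails to bind. If both still suppress, I'll suspect an additional mechanism.

I also need dependent and insensitive control targets, a channel titration, and blots alongside recordings, because restored protein may not conduct. If suppression survives a verified knockout that rescues the dependent control, I'll move on. If it disappears and returns, I can claim a requirement, though not direct ubiquitination.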